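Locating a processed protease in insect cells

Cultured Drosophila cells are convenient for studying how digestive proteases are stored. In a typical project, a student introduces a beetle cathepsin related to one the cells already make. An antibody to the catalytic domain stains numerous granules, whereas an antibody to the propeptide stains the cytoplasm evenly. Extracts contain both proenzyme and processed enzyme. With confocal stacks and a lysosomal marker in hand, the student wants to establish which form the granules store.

Stain cells that contain proenzyme but no detectable processed enzyme before naming the form in any granule. The absence of propeptide signal has more than one explanation. The segment may have been removed, or it may be concealed by the protein's conformation or a partner in that compartment. Denaturation uncovers it on a blot, so good blotting performance does not guarantee access in fixed cells. Subtracting one stain from the other can therefore count a granule full of proenzyme as fully processed.

Begin by screening parental, mock-transfected, or other candidate cultures on a reducing blot. A suitable control shows the proenzyme band alone. Inhibitor-treated cultures must pass the same test, since processing may survive treatment. Then fix, stain, and image control and experimental cultures under identical conditions.

For each antibody, calculate the coefficient of variation, 100 × standard deviation / mean pixel intensity, over each cell's cytoplasm in a summed stack with the nucleus excluded. Higher values indicate more granular staining. Calculate Pearson's correlation with the lysosomal marker on the three-dimensional data as well, and compare means from three or more independent cultures.

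The decisive question is whether the antibodies still disagree in the control. If they do, or if no control is available, describe the granules as containing cathepsin with no accessible propeptide, whether processed, masked, or a mixture. Disagreement confined to cultures that process the enzyme supports the processed assignment. Confirm it with a blot of isolated granules or an antibody to the newly cut end.

Masking has been inferred in a single mammalian cell background, so its importance here needs testing. Trace processing and off-target binding are alternatives. Test specificity in knockout cells, and establish that both antibodies react with both the fly and beetle proteins.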